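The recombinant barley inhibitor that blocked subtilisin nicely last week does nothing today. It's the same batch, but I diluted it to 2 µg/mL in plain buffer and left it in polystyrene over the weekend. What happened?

Most likely it stuck to the polystyrene. At 2 µg/mL with no carrier, the walls can take up much of the protein over a weekend. Degradation or microbial growth is also possible, especially at room temperature.

Make a fresh dilution from the concentrated stock and run it beside the weekend sample and an enzyme-only control. If it works, discard the old dilution. If both fail, remake the subtilisin and buffer, since excess enzyme can swamp the inhibitor, and try an untouched inhibitor aliquot.

From now on, dilute on the day in low-binding polypropylene with 0.01% Tween 20, and include that in the assay buffer too. I'd skip BSA here because subtilisin digests it. Keep the stock frozen in small aliquots, ideally at 0.5 mg/mL or more.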